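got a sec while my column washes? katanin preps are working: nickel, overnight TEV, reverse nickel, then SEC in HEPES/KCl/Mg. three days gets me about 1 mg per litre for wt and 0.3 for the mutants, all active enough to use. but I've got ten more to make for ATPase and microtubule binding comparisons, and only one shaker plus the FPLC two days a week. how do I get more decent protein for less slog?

I'd drop the TEV, reverse nickel and SEC for the comparison set, and make the mutants in parallel by batch nickel and desalting. First split one wild-type prep and compare the shortcut with your fully purified protein in both assays, since tags can alter microtubule binding. Take a Walker B mutant through too, to reveal contaminating ATPase.

- Work out what you need. At roughly 60 kDa, 0.3 mg gives 100 reactions of 50 µL at 1 µM, so a litre each may do.
- Keep the shaker busy and freeze pellets. TB or autoinduction at 18 °C usually gives several times more cells than LB, with baffled flasks a fifth full.
- Pilot wild type and two mutants with and without 1 mM ADP from lysis onwards. It can change an AAA-ATPase's yield, activity and binding, though katanin may not care. Quantify by Bradford and match final ADP in assays. If the comparisons shift, make the set both ways. Otherwise, reserve that for mutants you'll call dead or silent.
- Purify four or five at once, always alongside wild type. Use about 0.5 mL resin each, washing with 500 mM salt and 30 mM imidazole, then 5 mM MgATP to shift chaperones (omit this when comparing with and without ADP).
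- Desalt into your usual buffer with 10% glycerol, freeze single-use aliquots, and spin hard before binding assays, because aggregates pellet too.

If the tag interferes, add TEV after desalting and keep the reverse nickel. If background ATPase is the problem, queue frozen eluates for your FPLC days. Should the mutants prove mostly insoluble on a gel, an MBP fusion is worth the cloning. Save the full prep for confirming the interesting ones.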